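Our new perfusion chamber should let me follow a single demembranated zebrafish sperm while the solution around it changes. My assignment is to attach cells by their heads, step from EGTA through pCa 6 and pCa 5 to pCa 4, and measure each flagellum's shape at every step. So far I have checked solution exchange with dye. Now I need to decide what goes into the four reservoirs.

A complete record arises only when one flagellum beats in all four solutions. With its membrane gone, it depends on the ATP I supply. More ATP drives a quicker beat but supports fewer active cells, particularly at high calcium. If I tune for a lively start in EGTA, I risk losing every record at the last step, where 150–200 µM can prevent beating.

I'll therefore work backward from pCa 4. Using fresh aliquots, I'll try 50 µM ATP first, then 100, 150 and 200 µM, with parallel EGTA chambers. Each solution gets 50 µM ADP to narrow the spread of frequencies. I'll count active cells across whole fields and measure their rates separately. All four reservoirs then get the ATP concentration that leaves the most cells beating steadily at pCa 4, even if they are sluggish.

Those limits have little evidence behind them, so I'll do this in the chamber itself and repeat it after any buffer change. If tails stop only when calcium arrives, I'll try less ATP before calling it calcium arrest.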